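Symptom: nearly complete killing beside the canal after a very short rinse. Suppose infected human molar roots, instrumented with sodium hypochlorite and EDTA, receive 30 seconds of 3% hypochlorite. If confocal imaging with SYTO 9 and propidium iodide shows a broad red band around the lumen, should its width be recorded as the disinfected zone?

Diagnosis: The band does not establish killing. Dentin instrumented this way fluoresces red after staining even when no bacteria were added.

Remedy: Make new specimens using saline during filing, 17% EDTA with sonic activation, and a final ultrapure water wash. Because the hypochlorite test rinse also creates background, apply it to uninfected roots and image those at matching settings. Try using them to exclude the dentin signal, and fall back on culture if it stays inseparable. Set the band widths aside and score only bacterial red in the new specimens.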